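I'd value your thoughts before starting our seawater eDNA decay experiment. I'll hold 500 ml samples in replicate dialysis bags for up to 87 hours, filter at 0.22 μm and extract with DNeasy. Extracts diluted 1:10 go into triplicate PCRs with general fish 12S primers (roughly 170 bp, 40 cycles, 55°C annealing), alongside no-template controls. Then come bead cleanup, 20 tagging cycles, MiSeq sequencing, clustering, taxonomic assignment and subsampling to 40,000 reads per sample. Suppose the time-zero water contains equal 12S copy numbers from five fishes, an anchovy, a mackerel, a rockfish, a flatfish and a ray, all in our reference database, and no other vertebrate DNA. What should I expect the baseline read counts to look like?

Let's start with the arithmetic. If all five templates amplified equally, we would get about 8,000 reads each, with sampling noise of only about 80 reads. That requires the primers to fit all five equally well.

General fish 12S primers giving roughly 170 bp sound like MiFish-U, which was designed mainly around bony fishes. Our anchovy, mackerel, rockfish and flatfish belong to that group. The ray is cartilaginous, and sharks and rays commonly have mismatches at these primer sites, which is why a separate elasmobranch version exists. Being in the database only helps the ray once its DNA has been amplified.

How large could the penalty be? Annealing at 55°C tolerates some mismatches, and once a molecule has been copied, its descendants carry the primer sequence. But if the original ray templates are only rarely primed, they start several cycles behind and never catch up. A lag of three to seven cycles means roughly ten to a hundred times less product. Running 40 cycles does not repair that, because the bony fish products drive the shared reaction to its plateau. Tagging and subsampling then carry the skew forward. The four bony fishes can also differ in efficiency, though probably by much less.

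So we should expect the bony fishes to take nearly all 40,000 reads, averaging close to 10,000 each but plausibly differing severalfold. The ray should fall far below 8,000, as a rough guess to hundreds or fewer, and it may be missed altogether. Before starting, we should align the primers against all five sequences, add an elasmobranch primer pair such as MiFish-E, and test an equal-copy mixture. For decay rates we should use species-specific qPCR or digital PCR, since a ray starting near the detection limit would drop out early and appear to decay faster.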